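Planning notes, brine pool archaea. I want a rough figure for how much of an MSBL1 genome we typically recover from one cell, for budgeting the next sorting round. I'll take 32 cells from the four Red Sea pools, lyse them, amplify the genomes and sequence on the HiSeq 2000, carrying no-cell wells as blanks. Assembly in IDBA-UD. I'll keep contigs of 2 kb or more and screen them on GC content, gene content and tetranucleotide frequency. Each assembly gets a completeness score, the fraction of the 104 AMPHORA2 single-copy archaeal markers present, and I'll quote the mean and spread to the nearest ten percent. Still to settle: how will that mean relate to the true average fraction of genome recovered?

We are using 104 genes as a sample of the genome, so let's ask whether they are recovered at the same rate as everything else. Amplification from one cell loses large stretches, mostly at random. Many markers encode ribosomal proteins and sit together, so they appear or vanish in blocks. That makes individual scores noisy, but largely cancels across 32 cells. If each score is off by roughly ten to fifteen points, the mean is off by only two or three.

Could the marker set itself be biased? MSBL1 may lack a few markers or carry versions too divergent to detect. If five were always missed, a true 50% would read about 48%. To lose ten points, we would need about twenty missing, which is unlikely for such conserved archaeal genes. In the other direction, composition screening may discard genuine horizontally acquired regions while retaining core genes, but that probably adds only a few points.

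So we can expect the mean to approximate the true average fraction in the retained assemblies, within roughly five to ten points, which is adequate for budgeting. The spread will be somewhat inflated by marker clustering, and we should count failed cells when converting it into yield per sorted well.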